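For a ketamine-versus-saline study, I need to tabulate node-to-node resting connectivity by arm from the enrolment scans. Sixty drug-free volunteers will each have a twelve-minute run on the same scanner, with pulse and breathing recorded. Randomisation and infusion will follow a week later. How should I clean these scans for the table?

Hardware differences would be most people's first concern, but you have one scanner. Choosing a single clean-up in a ketamine study might also give pause, because its error bars omit whatever another method would change. During infusion, physiological regression gives mostly increases and independent component denoising mostly decreases, probably because the drug adds artefacts that the methods remove unequally.

That requires the drug to be acting on one side of the comparison. Your scans precede both dosing and allocation, so neither arm contains any drug effect, and leftover noise can differ between them only by chance.

Use an ordinary pipeline. Regress out 24 motion terms and your cardiac and respiratory terms, filtering data and regressors identically. Apply it to everyone, Fisher-transform the correlations, and tabulate each arm's means and standard deviations.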